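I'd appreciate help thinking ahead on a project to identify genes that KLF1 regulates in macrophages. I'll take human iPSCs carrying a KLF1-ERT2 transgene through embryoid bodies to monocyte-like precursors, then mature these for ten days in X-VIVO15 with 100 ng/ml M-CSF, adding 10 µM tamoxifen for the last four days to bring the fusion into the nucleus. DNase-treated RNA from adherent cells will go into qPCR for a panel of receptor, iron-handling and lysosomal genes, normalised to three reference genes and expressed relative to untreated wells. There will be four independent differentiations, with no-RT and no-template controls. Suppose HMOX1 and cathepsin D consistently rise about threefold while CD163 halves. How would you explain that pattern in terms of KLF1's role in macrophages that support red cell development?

Let's list what differs between our wells. Medium, M-CSF and plastic are shared, but treated cells get nuclear KLF1, solvent and four days of tamoxifen. Solvent at around 0.1% is unlikely to explain threefold changes.

Tamoxifen could. It is a lipophilic weak base that accumulates in lysosomes, and 10 µM is a substantial dose, especially in serum-free medium. Lysosomal stress activates TFEB, raising cathepsin D, while oxidative stress activates NRF2, raising HMOX1. A shift in macrophage activation could also halve CD163. We could therefore get the whole pattern without KLF1, in every differentiation, with clean qPCR controls.

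It is tempting to say that KLF1 equips macrophages to digest extruded nuclei and recycle haem, although falling CD163 fits awkwardly, since erythroblastic island macrophages express it.

We can't yet assign this pattern to KLF1, and a direct drug response is the likelier reading. We should treat parental macrophages lacking the transgene identically, with vehicle controls for both lines. We should also try roughly 0.1 to 1 µM 4-hydroxytamoxifen, confirming nuclear entry. Only changes beyond those in the treated parental cells should inform our account of KLF1's role.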